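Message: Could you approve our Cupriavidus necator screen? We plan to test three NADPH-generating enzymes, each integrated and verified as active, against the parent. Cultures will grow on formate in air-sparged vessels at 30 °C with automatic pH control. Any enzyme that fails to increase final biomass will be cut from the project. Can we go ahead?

Reply: Formate cultures are notorious for drifting alkaline, but your pH control removes that worry. I'm less comfortable with a pass-or-fail rule based on one overall score. It treats a candidate that does nothing exactly like one whose real advantage is offset by a fixable drawback.

With a respiratory inhibitor as the substrate, that drawback could be reactive oxygen species (ROS), and your cut could remove the best NADPH supplier. I can only suspect this in Cupriavidus, because the evidence is from a yeast and other groups' results are inconsistent.

Raising NADPH supply can create enough oxidative stress to leave growth flat, so check each apparent failure before cutting it. Run three independent clones and the parent with and without butylated hydroxytoluene, starting at 10 mg/L, with equal solvent throughout. Confirm that the parent tolerates it, and measure whether ROS falls. Retain any enzyme whose strain responds proportionally more than the parent and outgrows it when both are protected.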